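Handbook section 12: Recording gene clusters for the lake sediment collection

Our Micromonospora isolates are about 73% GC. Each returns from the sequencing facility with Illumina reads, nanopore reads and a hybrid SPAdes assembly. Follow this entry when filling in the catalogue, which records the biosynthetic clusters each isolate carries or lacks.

1. Reassemble using only nanopore reads. SPAdes inherits Illumina gaps, which can swallow entire clusters at this GC, even with deep PCR-free data.
2. Polish with Illumina reads, because indels disrupt gene calls. This is optional for R10.4 at 40× or more.
3. Align both assemblies as DNA, because frameshifts conceal protein matches. Check every isolate, since other labs' experience varies and hybrids can be nearly complete at 30–68% GC.
4. Enter "absent" only if the reassembly and raw long reads, mapped to a known carrier, agree. Any assembler can omit sequence.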